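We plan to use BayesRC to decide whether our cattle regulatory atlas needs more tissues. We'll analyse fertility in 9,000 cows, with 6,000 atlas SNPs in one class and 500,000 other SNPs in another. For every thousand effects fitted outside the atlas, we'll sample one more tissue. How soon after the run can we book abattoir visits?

Your booking depends on how credit is divided between a small group and a huge, correlated one. Faint signals are hard to place, so they can settle wherever substitutes are most plentiful. Here, non-atlas SNPs in linkage disequilibrium with causal atlas variants could collect their effects, sending you after tissues you don't need.

Even when an annotation holds all of 4,000 simulated causal variants, BayesRC can fit anywhere from a couple of hundred to about 3,000 effects outside it. Your count could be leakage, missed signal or both, so schedule a calibration first. Simulate phenotypes on these cows' genotypes, matching fertility's heritability and your class sizes. Put every causal variant in the atlas, then move increasing fractions out, refitting replicates each time. If the all-inside scenario reproduces your counts by class and component, don't book any visits on the strength of those counts.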